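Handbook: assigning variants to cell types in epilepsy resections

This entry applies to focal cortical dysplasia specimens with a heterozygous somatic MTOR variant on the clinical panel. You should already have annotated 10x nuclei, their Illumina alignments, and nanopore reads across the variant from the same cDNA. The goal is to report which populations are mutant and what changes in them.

1. Make permissive consensus genotypes from barcode-matched reads. Treat them as provisional, because they can greatly overcount mutants.
2. Make strict genotypes using only barcode and UMI pairs that Illumina assigned to MTOR, since this separately supports each molecule's existence.
3. Name mutant populations from strict genotypes alone, because false calls can implicate unaffected lineages.
4. Use permissive genotypes only for expression comparisons inside those populations, where extra nuclei add power.
5. Check DNA before removing microglia that remain mutant in the strict set, because labs disagree about whether they carry such variants.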